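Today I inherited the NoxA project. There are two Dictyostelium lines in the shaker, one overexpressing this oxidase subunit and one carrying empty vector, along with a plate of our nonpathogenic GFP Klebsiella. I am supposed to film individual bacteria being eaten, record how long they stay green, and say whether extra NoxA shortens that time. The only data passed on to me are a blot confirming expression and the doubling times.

Most people would take a young culture, around 7 × 10⁵/mL, and start filming. But such cells put out the GFP in 3–5 minutes anyway. With only six to ten frames per event, I could easily overlook a real gain. I need a slower control, and growth to 2–5 × 10⁶/mL should bring its half-life to something like 17 minutes.

So my first job involves only vector cells, harvested at 0.7, 2, 3.5 and 5 × 10⁶/mL. I will commit to the lowest density that gives a 15–20 minute median while they still crawl and eat normally. I cannot just borrow a number, since this unexplained effect rests on a single amoeba background and bacterial strain.

Next, both lines must reach that density together. If the vector culture overshoots, NoxA gets credit it has not earned. The inoculum is the target divided by 2^(growth time/doubling time), worked out for each line. For 3.5 × 10⁶/mL after 20 hours with 10-hour doubling, I would seed 8.75 × 10⁵/mL.

On imaging days I will wash cells and bacteria in phosphate buffer, pH 6, with 100 mM sorbitol, let the bacteria settle, and add a third as many amoebae. I will collect five planes, 3 µm apart, every 30 seconds for two hours, so focus changes cannot fool me. I should book eight independent sessions, each with both lines and about 30 bacteria scored per line.

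Each session gets Kaplan–Meier curves starting at engulfment, with bacteria still green at last sight censored. I will integrate over 0–75 minutes and compute 100 × vector area / NoxA area. That gives one replicate per session, with anything above 100 meaning faster.

Before believing it, I want consistently slow controls, no relationship with harvest counts, and comparable phagocytosis and macropinocytosis. Even then, my claim covers dense cultures only.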